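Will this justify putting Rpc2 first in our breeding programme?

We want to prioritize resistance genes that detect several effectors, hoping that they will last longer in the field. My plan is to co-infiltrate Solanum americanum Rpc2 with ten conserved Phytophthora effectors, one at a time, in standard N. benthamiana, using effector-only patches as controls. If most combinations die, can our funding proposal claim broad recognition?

No. Rpc2 kills those leaves by itself through their own NRC helpers, so your ranking would reward background death. Switching to the SaNRC4a promoter won't rescue it.

Use nrc2/3/4 plants and supply Rpc2, 35S-driven S. americanum NRC2 and each effector together (OD600 0.2, three days). That combination makes death depend on the effector. It may miss some, so don't demote the gene over negatives. Base your proposal only on hits where the tissue stays healthy both when you omit the effector and when you replace Rpc2 with an unrelated sensor.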